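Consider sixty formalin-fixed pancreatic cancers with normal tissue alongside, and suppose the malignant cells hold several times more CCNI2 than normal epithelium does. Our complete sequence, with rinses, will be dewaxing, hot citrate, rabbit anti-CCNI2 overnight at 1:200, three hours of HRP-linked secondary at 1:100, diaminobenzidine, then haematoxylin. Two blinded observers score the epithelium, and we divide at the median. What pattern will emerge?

Let's follow CCNI2 from the block to the score. Formalin crosslinks it in place, so little leaves during dewaxing. Hot citrate uncovers some epitopes and leaves others masked, but tumour and neighbouring normal tissue share that treatment. Primary antibody binds, secondary brings HRP, and diaminobenzidine precipitates where the enzyme sits.

Could we get brown without CCNI2? We have no peroxide quench, so any surviving endogenous activity will also develop colour. After fixation and heating, though, that is mainly in red cells and granulocytes, which our observers can distinguish from epithelium. To erase or invent a severalfold difference, it would have to colour the epithelial cells themselves about as strongly as the specific signal. That is unlikely, although bloody or necrotic patches may be hard to read.

We also have no protein block and a long, concentrated secondary incubation, so some antibody may stay behind nonspecifically. Collagen and damaged tissue will probably pick up a haze, and epithelial contrast may narrow. With rinsing, it is unlikely to swamp several times more antigen, and a section without primary would show how much these two backgrounds contribute.

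We should therefore see stronger staining and higher scores in malignant than in normal epithelium, with some overlap and incidental brown blood cells. The score ratio won't reproduce the protein ratio, because deposition and scoring are nonlinear. Splitting at the tumour median gives roughly thirty high and thirty low cancers by construction, ties permitting, with most normal samples below that cutoff. If we use a pooled median, most cancers will be high and most normals low.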